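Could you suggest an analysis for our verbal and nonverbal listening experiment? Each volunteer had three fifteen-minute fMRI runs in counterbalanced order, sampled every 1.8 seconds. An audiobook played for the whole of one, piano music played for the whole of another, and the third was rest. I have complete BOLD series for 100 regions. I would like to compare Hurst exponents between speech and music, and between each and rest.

A BOLD exponent depends partly on how the series was assembled. When brief, onset-locked excerpts are stitched together, it generally exceeds the whole-run value, and rest must be segmented similarly to provide a fair reference. Your conditions each occupy one unbroken run of 500 volumes, so no stitching occurs. You can compare the whole runs directly, including rest as recorded.

Preprocess all three identically and use standard detrended fluctuation analysis. In each region, subtract the mean and form the cumulative sum. Split that into windows of s volumes, remove a quadratic from each, and calculate the root-mean-square residual F(s). Repeat for sizes up to about a quarter of the run. Inspect log F against log s, choose a stretch that is straight for every condition, and take its slope as H.

Test your three contrasts with paired comparisons in each region, controlling the false discovery rate. Finally, confirm that head motion is comparable across runs and that scrambling the volumes brings H to roughly 0.5.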